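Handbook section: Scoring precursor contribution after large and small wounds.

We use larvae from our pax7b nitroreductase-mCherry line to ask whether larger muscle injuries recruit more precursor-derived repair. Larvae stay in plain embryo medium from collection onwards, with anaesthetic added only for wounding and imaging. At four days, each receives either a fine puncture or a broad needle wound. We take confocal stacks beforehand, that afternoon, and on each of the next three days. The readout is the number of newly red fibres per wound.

Score these larvae by ordinary lineage counting. Red fibres become misleading when precursors have been ablated with metronidazole and the muscle is then wounded. In that case, injured fibres can briefly turn red without fusion, probably by taking up mCherry released by the dying cells, and they must be excluded. These larvae stay in plain medium. Nitroreductase does not ablate cells without its prodrug, so there is no mass release of mCherry, and wounding alone does not reproduce that labelling.

1. Choose a myotome to wound and an intact comparison myotome at consistent positions in every larva. Fibres also gain label during normal growth, and the intact myotome measures that background.
2. Mark the fibres that are red in the first stack. They acquired their label before injury and should not be credited to repair.
3. Keep laser power, detector gain and slice spacing constant. Otherwise, a dim fibre may seem new simply because it has become easier to detect.
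4. Find the same myotomes at each session and follow fibres through the whole stack. Projections can merge neighbouring fibres and lower the count.
5. Count newly red fibres as precursor contribution. Expect most from about one to two days onwards, and keep the third day because broad wounds heal more slowly.
6. Record red mononucleate cells separately. They show recruitment of precursors, whereas the fibre count shows their incorporation into muscle.
7. Subtract the gain in the intact myotome from the gain in the wounded myotome for each larva. This estimates the response to injury above growth.
8. Compare the two wound sizes with the larva as the replicate, because fibres within an animal are not independent.

Report the counts for each day. This design needs no exclusion category for released mCherry and no additional imaging to look for it.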